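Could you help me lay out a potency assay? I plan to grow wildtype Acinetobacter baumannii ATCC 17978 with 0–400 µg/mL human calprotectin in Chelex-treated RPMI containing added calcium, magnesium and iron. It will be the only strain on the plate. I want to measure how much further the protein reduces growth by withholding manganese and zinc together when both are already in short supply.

Keep both metals scarce, as you intend. That condition causes trouble when wildtype is compared with ΔznuB, because both grow poorly and the mutant's extra sensitivity is concealed. For that comparison I would use 25 µM manganese without zinc and, given the mixed results among labs, verify that it opens a gap that zinc closes. You have only one strain, so there is no mutant difference to conceal, and adding manganese throughout would change your question.

Mix four parts medium with one part calprotectin in buffer, using buffer alone for the zero dose. Dilute the overnight culture 1:20 into Chelex-treated RPMI without added metals for an hour, then 1:50 into the wells. In separate control wells, add back 25 µM manganese, 25 µM zinc or both, to see how much inhibition the metals reverse.

Expect modest baseline growth, and confirm from the raw curves that it rises clearly above the blank. Divide growth at 10–12 hours by the matching calprotectin-free value, and report the series with neither metal added as your potency curve.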